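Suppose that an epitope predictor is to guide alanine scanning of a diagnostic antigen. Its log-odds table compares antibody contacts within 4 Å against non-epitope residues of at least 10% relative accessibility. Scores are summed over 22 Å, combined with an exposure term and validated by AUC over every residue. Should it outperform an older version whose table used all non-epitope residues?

Notice that one class of negatives is missing from the fitting but present in the test. A log-odds score learns only the differences between the groups it is shown. Removing the most distinctive negatives discards a strong contrast that the test still rewards.

Here those negatives are core residues. Epitopes differ greatly from the core in composition, and only slightly from other surface. The exposure term makes up part of the loss at best, probably because the composition of a neighbourhood carries information that geometry misses.

Expect the new version to do worse, by something approaching 0.1 AUC before exposure is added, and by an uncertain amount afterwards. For an all-residue evaluation, buried residues belong in the background. Recompute log[p_epitope/p_background] using every non-epitope residue in the training folds, sum it spatially, and then retune the weight on exposure, expecting that term to add only about 0.01.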